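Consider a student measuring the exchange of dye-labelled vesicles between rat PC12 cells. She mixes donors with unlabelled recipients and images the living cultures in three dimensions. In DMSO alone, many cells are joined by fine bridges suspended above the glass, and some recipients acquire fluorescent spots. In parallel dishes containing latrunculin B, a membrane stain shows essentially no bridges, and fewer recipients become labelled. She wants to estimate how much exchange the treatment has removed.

A hasty report would attribute the whole decrease to nanotubes, although actin disruption can also reduce engulfment and cell movement. The subtraction itself, however, is sound.

Latrunculin fails as a background control in vegetative Dictyostelium, where latrunculin B multiplies tubes, possibly with microtubule support, and 50 µM cytochalasin D is needed instead. PC12 cells are mammalian. Their nanotubes depend on F-actin, and the membrane images confirm that the drug has removed them. The student should keep her control and proceed in the ordinary way.

First, she confirms that both conditions had equal DMSO and equal incubation times, with the inhibitor present throughout. Next, she calculates 100 × labelled recipients / total recipients for each dish, using the same fluorescence threshold. She then subtracts the latrunculin value from the vehicle value within each independent experiment and reports the mean difference with its uncertainty.

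This quantity is properly called latrunculin-sensitive transfer. Time-lapse recordings of vesicles moving along a bridge into a recipient would establish that nanotubes contribute to it.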